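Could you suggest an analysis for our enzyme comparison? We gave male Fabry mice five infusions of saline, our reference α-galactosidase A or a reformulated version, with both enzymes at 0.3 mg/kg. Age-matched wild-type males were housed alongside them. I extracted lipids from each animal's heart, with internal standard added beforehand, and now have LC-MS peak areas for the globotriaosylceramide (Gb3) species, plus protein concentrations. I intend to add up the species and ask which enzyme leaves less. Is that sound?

Yes, total Gb3 is the right endpoint for these samples. Summing everything causes trouble in Fabry mouse kidney, where species with one or two extra ceramide hydroxyls barely respond to infused enzyme. They put a floor under the total and make preparations look alike, so kidney comparisons should rest on the non-hydroxylated sum, with the other two classes reported separately. Your extracts are from heart, which lacks that pool, so you can proceed as you intended.

1. Fix one species list using pooled extracts from saline and treated animals. Cover acyl chains from about C16 to C26, including unsaturated forms, and apply that list to every sample.
2. Divide each peak area by the internal standard area, multiply by the amount of standard added, and divide by the protein in the extracted portion.
3. Add the species to obtain one total per mouse. Average any repeat injections, because the animal is your unit of replication.
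4. Take the natural logarithm of each total. Subtract the reference group's mean from the reformulated group's mean, and calculate a 95% Welch confidence interval for that difference.
5. Exponentiate the difference and both limits. This gives the ratio of geometric means and its interval. A ratio below one favors the reformulated enzyme, while an interval spanning one leaves the ranking unresolved.
6. Report percent remaining for each enzyme as 100 × treated/saline, and show the wild-type level beside it.
7. Check how close the treated values are to wild type and to your quantification limit. Heart can clear almost completely, and if both enzymes reach baseline, you will need a lower dose to rank them.

State your conclusion as one about cardiac Gb3, since these measurements cannot tell you how well either preparation clears other organs.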